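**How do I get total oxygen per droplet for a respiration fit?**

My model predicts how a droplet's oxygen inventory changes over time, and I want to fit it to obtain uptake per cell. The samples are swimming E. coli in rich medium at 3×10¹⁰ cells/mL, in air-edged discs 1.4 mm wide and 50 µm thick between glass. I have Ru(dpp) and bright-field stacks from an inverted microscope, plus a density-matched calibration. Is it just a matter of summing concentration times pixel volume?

Sum over the motile shell only. Your centre should go anoxic, whereupon cells sink and scatter the dye's light. That dimming counts as oxygen, inflating the inventory and biasing your fitted uptake, even with mixed, density-matched standards.

Segment the dense core from bright field at every time point, verify that its cells are motionless, and assign it zero, stating that this is inferred. Elsewhere, use c = c_sat(F₀/F − 1)/(F₀ − 1), where F is background-corrected brightness relative to air saturation and F₀ is the oxygen-free ratio. Add up c × pixel area × 50 µm, then fit.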